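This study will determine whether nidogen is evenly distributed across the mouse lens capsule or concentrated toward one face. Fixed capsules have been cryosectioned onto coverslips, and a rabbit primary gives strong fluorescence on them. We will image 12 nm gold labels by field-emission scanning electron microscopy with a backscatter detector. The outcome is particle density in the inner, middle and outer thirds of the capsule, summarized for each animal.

A particle is recorded only where a primary has bound and a gold conjugate has then reached it. In dense capsule matrix, the second event may be rare despite strong fluorescence, probably because gold penetrates poorly. Gold anti-rabbit could therefore leave all three zones nearly empty.

We will insert an unconjugated bridge to provide more accessible binding sites. Sections blocked in 2% IgG-free BSA, without goat serum, will receive primary overnight at 4°C, goat anti-rabbit IgG for two to three hours, and gold anti-goat at 1:15 for two hours. The last two incubations will be at room temperature. PBS washes will follow every layer, before final fixation in 2% glutaraldehyde.

Bridge titration will start at the fluorescent secondary's concentration, with primary and bridge omitted separately as controls. Support for bridging is limited to qualitative evidence for another protein, so we will compare counts per capsule length with two-layer sections before analyzing zones. The added reach, up to roughly 10–15 nm, is negligible beside the width of each zone.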